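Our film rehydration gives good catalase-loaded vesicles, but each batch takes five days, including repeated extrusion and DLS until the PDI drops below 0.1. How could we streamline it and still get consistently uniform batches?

I'd replace extruding until the PDI passes with a fixed, validated protocol, aiming for two days. On one batch, measure size and PDI after 5, 11, 21 and 31 passes, and adopt the count where they plateau. Compare 4 hour and overnight hydration too. Confirm on three batches, including catalase activity. A PDI below 0.1 can hide micelles or a broad size range, so check these batches by cryo-TEM and get the radius spread from SAXS, or by measuring several hundred imaged vesicles. Then keep DLS as a single final check for drift.

Make films in bulk, dry them overnight under vacuum, and store them sealed under argon at -20 °C. Keep them thin and fix the vial size, polymer concentration (5 to 10 mg/mL) and stirring speed, since uneven hydration makes extrusion harder.

A good starting routine is overnight hydration, 11 passes at 400 nm and 21 at 200 nm, or your usual final pore size, then size exclusion to remove free catalase. If PDI stalls well above its usual value, change the membrane or dilute the sample. Avoid sonication and prolonged heating, which cost activity.

If that's still too slow, direct hydration from polymer blended with low molar mass PEG takes hours, though it may need a short extrusion. Cool the blend before adding enzyme. Flash nanoprecipitation is better for scale, provided catalase tolerates the solvent. Either needs loading and activity rechecked, plus cryo-TEM, because a low PDI alone won't show that you still have the same vesicles.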